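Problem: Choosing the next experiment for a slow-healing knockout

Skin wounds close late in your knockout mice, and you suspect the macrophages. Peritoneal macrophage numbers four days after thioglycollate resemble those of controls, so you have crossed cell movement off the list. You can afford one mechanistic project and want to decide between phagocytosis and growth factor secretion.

Day-4 numbers arise from arrivals balanced against losses. Sluggish macrophages may both arrive and depart slowly, leaving the total unchanged, so you may have discarded the real mechanism.

Before choosing a project, give each genotype intraperitoneal LPS or vehicle on day 4 and count macrophages after four hours. Provided LPS clearly depletes the controls, a higher LPS-to-vehicle ratio in knockouts suggests defective exit. Whatever you find, compare cells that never received LPS in transwells with and without MCP-1. Cross movement off only if both assays are precise enough to exclude a meaningful difference.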